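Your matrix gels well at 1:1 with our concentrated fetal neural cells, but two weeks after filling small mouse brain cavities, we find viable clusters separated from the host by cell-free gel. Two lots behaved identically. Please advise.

Most likely the gel is too dense for cells to cross, so they aggregate instead. Two matching lots make a batch fault unlikely. Assuming a Matrigel-type matrix, try 1 part to 4 parts medium. Though probably below the usual 3 mg/ml for a firm gel, this can set with concentrated cells in a small cavity. Going thinner may give smaller grafts. Mix just before loading, wick the cavity dry so the suspension contacts its walls, and allow 10 to 30 minutes to gel.

The best ratio varies between labs, so compare 1:3, 1:4 and 1:5 with your current mix, keeping cell dose constant. Check gaps, graft size and cell spread at two weeks.

The other candidate is a glial scar, so stain existing sections for GFAP and laminin. Processes ending within gel implicate the matrix, while processes stopping at a dense GFAP border suggest scarring. In that case, graft about a week after lesioning, before the scar matures.

If the gap persists, try fibrin, which degrades faster, or fetal tissue pieces placed against the wall.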